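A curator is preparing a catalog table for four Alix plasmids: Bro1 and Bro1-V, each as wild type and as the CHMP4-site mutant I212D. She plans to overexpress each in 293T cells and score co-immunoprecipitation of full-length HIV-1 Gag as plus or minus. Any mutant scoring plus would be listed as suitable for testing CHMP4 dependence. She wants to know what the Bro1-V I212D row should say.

Question 1. Why would a plus be insufficient for that listing?

Bro1-V contacts both the NC and p6 regions of Gag, so a plus may reflect just one working contact. The mutant's full-length binding has only anecdotal backing, and in blots assessed simply for the presence of a band, it loses the p6-deleted Gag that wild type retains. An NC defect masked by p6 binding is the probable cause.

Question 2. What should she run instead?

She should test wild-type and mutant Bro1-V together against full-length Gag, Gag lacking p6 and Gag lacking NC, with even inputs and similar expression. The comparison is valid when wild type recovers each. She cannot borrow the result from the Bro1 row, because I212D leaves that shorter construct able to bind Gag.

Question 3. How should she complete the row?

She should score each Gag version separately and state the expression conditions. If the mutant loses a version that wild type binds, she should withhold the listing and write, "Has an additional Gag-binding defect, so phenotypes cannot be assigned to CHMP4 alone."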